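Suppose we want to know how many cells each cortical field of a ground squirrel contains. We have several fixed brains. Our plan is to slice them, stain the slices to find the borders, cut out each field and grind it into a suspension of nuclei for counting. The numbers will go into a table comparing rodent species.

Before you slice everything, set aside one hemisphere from each squirrel. In mouse cortex, sectioned and dissected regions add up to about a quarter to a third less than the intact opposite side. Whether squirrels show this is unknown, so measure it. Count the reserved cortex whole, and compare it with the summed fields plus the white matter and trimmings inside the same outline. Consider scaling up only for a consistent remaining gap. If you have no intact side, borrow no mouse multiplier, and enter your raw counts as possible underestimates.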